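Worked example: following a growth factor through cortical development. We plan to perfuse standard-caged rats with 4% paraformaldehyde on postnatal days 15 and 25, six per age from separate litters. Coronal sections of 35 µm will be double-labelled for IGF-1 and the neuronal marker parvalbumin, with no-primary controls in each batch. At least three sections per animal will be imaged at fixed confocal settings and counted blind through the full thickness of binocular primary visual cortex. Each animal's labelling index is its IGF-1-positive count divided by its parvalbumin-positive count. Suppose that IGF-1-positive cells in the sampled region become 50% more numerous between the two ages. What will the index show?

Let's write the change in the index as 1.5 divided by the fold change in parvalbumin-positive cells. We recover the 50% rise only if that denominator holds steady.

Does it? Total neuron number changes little between these ages, but parvalbumin marks a subset of interneurons, and they switch it on as they mature. In rat visual cortex, expression is still emerging around eye opening, near day 15, and climbs substantially over the following weeks. Many cells that are present but undetectable on day 15 will therefore be counted on day 25. Fixed confocal settings preserve that difference, and no-primary controls cannot correct it.

Now we can size it up. A 20% increase in parvalbumin cells shrinks our apparent rise to 25%, a 50% increase erases it, and a doubling makes the index fall by 25%. Increases of roughly that order are realistic in this window.

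So we expect the index to understate the rise badly, probably looking flat or even falling, with the exact value depending on parvalbumin detection. We should normalise to NeuN-positive neurons instead, and report IGF-1 and parvalbumin counts separately per tissue volume, allowing for cortical growth.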